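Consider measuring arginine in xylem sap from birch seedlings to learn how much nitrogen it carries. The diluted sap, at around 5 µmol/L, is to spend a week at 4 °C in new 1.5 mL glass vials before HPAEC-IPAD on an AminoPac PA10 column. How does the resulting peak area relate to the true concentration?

The detector sums whatever elutes together. Arginine is barely retained, and unwashed glass, from one supplier at least, adds a peak in the same position. Against clean standards, therefore,

reading = c + g(t),

where c is true arginine and g(t) is the glass contribution after storage time t. It grows from roughly 0.6 µmol/L initially to about 2.4 after a refrigerated week. The relative error is g(t)/c, here about 50%. Subtracting a fresh blank removes only g(0). Remove the term itself by using polypropylene for sap, standards and blanks, and confirm with fresh and week-old water.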